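Read hastily, a bead assay suggests that dilute antibody against the malaria coat protein is useless. Yet doses too low to make white cells swallow coated beads can work on live parasites, possibly because the native coat presents its protein better.

An enzyme fragment can be similarly misjudged. Inactive when mixed with its purified partner, it may work when both are made together, probably because it then avoids aggregation. Both reconstructions understate what the natural assembly can do.

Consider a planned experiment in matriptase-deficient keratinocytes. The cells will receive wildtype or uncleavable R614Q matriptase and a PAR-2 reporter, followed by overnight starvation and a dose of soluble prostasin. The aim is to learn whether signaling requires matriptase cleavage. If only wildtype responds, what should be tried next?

The stimulus has been detached from its normal support, and detached components lose the proximity and orientation that sustain weak interactions. Soluble prostasin resembles the protein on the bead, while R614Q resembles the fragment that needs extra help. Its silence could make cleavage look necessary.

In HEK293 cells, that silence is a false negative: R614Q performs about as well as wildtype once active, full-length prostasin is coexpressed, probably owing to membrane anchorage. Keratinocytes need their own check. Cotransfect prostasin, matriptase, HAI-1 and PAR-2 plasmids, starting at 100 ng each per well of a 24-well plate, with the reporter. Include no-matriptase wells and inactive S238A prostasin. If cleavage is dispensable here too, R614Q should signal above the no-matriptase wells, though the keratinocytes' own anchored prostasin may let it signal in the S238A wells too.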